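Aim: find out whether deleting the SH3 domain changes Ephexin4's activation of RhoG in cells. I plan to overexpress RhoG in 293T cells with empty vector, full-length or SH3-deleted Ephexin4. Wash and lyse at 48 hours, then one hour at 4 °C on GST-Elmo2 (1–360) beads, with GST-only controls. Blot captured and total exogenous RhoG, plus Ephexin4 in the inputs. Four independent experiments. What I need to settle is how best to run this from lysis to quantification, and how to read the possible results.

If this gave you a wrong answer despite clean GST controls and matched inputs, I would look first at what happened after lysis, since neither control reports nucleotide state. RhoG could hydrolyse its GTP, or Ephexin4 could keep exchanging nucleotide, perhaps while associated with the Elmo bait. To invent a difference, that would have to be substantial and unequal between constructs. Cold, dilution of cellular GTP, high magnesium and protection of bound RhoG by the effector make that unlikely.

The other possibility is that overexpressed RhoG exceeds the available RhoGDI and raises basal activity. That could change the size of the effect, but all conditions share the same substrate, so it is unlikely to create or reverse a difference between constructs. Use modest amounts of plasmid, so that full-length Ephexin4 leaves room for a further increase.

Your design should answer the question. Wash with ice-cold Tris-buffered saline and lyse in roughly 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM MgCl2 and 1% Triton X-100, with EDTA-free protease inhibitors. Clear for five minutes in the cold, save an input, and immediately add equal protein to excess beads. After the hour, wash three or four times quickly in magnesium-containing buffer and elute in sample buffer. GDP- and GTPγS-loaded aliquots will establish selectivity and headroom. From unsaturated blots, divide captured by total RhoG and compare conditions paired within each experiment, using log ratios.

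At comparable Ephexin4 expression, more active RhoG with the deletion means that the SH3 domain restrains activation. Less means that the domain supports activation, possibly through folding or localisation. Equal signals above vector mean no detectable effect under these conditions, while neither exceeding vector is uninformative. If Ephexin4 levels differ, adjust the DNA and repeat, because dividing by expression assumes a linear response.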